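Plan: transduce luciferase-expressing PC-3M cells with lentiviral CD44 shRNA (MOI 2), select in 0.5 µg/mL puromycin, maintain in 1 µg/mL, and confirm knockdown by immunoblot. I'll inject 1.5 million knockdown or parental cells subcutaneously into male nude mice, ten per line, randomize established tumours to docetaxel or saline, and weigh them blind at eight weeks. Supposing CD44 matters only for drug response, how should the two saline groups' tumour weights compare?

Stable shRNA knockdown followed by xenografting was developed largely on immortal, readily transduced cancer lines. It relies on cells that tolerate integration and selection, keep their growth properties through extra passages, and form tumours without depending on a rare subpopulation. PC-3M fits well, being an aggressive, long-established line that has already been through selection for luciferase.

The main risk is that the knockdown cells differ from the parental cells in having undergone transduction, hairpin expression and puromycin selection. To matter, these would have to shift final weight beyond the usual scatter. With roughly five saline mice per line and weights commonly varying by about a third, that means a difference of roughly 40 to 50%. At a nominal MOI of 2, most cells should be transduced, with only a few integrations each. Selection should therefore retain a broad pool in which insertion effects average out, and heavy overloading of the microRNA machinery is unlikely. The puromycin doses are ordinary, and exposure ends at injection. A severe bottleneck would be more plausible with fragile primary cells or a single picked clone, neither of which is proposed.

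A separate possibility is that this particular hairpin silences an unrelated growth gene. That does happen, and a CD44 immunoblot would not reveal it, but nothing here makes a large effect the likeliest outcome. It would chiefly matter when interpreting an unexpected difference.

If CD44 affects only drug response, the two saline groups should have similar tumour weights at eight weeks, within ordinary animal-to-animal variation. The CD44 effect should appear in the docetaxel groups, with knockdown tumours smaller relative to their own saline controls if CD44 promotes resistance. A non-targeting shRNA pool and a second hairpin would strengthen the attribution to CD44, but their absence does not change that prediction.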